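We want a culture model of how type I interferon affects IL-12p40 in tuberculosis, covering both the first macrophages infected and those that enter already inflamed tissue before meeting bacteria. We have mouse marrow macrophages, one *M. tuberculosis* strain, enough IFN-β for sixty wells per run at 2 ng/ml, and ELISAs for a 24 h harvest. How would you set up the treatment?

Your two populations encounter the same pair of signals in different orders. Whenever that happens, one treatment may not represent both, because the earlier signal can reset how a cell handles the later one.

Your newcomers see interferon first and are probably primed by it, while the first cells infected get no such warning. A single "plus IFN-β" condition would label the cytokine an inhibitor or an enhancer according to when you happened to pipette it.

Make the interval your main variable. Leads of 0–2 h depress p40, whereas leads of 8–12 h elevate it, and TNF-α also switches direction. IL-10 increases at both ends. The evidence is sparse, so locate the crossover yourself.

Add IFN-β 12, 8, 4, 2 and 0 h before one common infection, and harvest together. Leave it in throughout for every treated group, so that washout doesn't vary with lead. Divide each result by matched, untreated infected wells, and use independent runs to estimate where the ratio crosses one. Measure IL-10, TNF-α and IL-1β too. For the interferon that infected cells make themselves, use receptor-deficient macrophages as a separate comparison.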